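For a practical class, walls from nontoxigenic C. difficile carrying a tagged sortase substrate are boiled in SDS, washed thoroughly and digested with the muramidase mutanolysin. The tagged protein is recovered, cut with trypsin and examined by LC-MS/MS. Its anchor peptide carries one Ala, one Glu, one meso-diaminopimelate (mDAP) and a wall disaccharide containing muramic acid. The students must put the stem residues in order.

**1. Under what conditions would this amino acid composition be ambiguous?**

It is ambiguous when a stem has been cut from its sugar at an unverified bond. For example, treating intact C. difficile with the presumed amidase CD27L can give stems beginning at D-Glu, through the action of either that enzyme or the cells' hydrolases. A tetrapeptide missing L-Ala then has the same formula as an untrimmed tripeptide. Both add 372.164 Da, so fragments must decide between them.

**2. Which observation settles the matter for this class?**

The anchor still carries its disaccharide. A stem joins muramic acid through L-Ala at position 1, so any cut between L-Ala and D-Glu would have removed the sugars too. The only alanine present must therefore be the one joining the stem to the glycan.

**3. How should the students complete the assignment?**

They should treat it as an ordinary muramidase product. Subtracting the sugar contribution and the peptide ending at the sorting threonine leaves 372.164 Da. They assign this to L-Ala, D-Glu and mDAP in that order, taking the stereochemistry from established wall chemistry.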